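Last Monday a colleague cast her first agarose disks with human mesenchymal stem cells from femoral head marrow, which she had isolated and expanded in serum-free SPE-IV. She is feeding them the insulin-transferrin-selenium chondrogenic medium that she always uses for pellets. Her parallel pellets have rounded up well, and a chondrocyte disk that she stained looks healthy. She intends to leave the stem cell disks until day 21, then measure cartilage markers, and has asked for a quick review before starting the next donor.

Healthy controls like these arise because pellets and embedded chondrocytes both tolerate this medium. Serum-free-expanded marrow stem cells dispersed in agarose can nevertheless die in it by day 10. She should cast fresh disks and include 5% SPE-IV in every feed from embedding to day 21, which sustains the cells while allowing chondrogenesis. That dose has support from only one laboratory, so she should also keep unsupplemented disks and compare the two groups by live/dead staining, without digestion, around day 10. Her current disks need that stain too.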